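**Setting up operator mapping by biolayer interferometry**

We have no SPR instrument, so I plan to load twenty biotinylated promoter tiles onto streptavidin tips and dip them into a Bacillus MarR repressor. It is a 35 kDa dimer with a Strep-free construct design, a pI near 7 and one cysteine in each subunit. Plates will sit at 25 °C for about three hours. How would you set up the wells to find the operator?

**Best answer**

Start from the fact that your signal grows with the amount of material on the tip, while your protein has hours in which to attach to itself. A detector of this kind can't readily distinguish many well-placed molecules from fewer, bulkier assemblies clinging anywhere.

Air in the open wells could oxidize the cysteines and connect separate dimers. Tiles lacking the operator might then read too high, particularly late in the run, giving you spurious sites or no discernible site at all.

In SPR, a MarR repressor with only one cysteine per monomer can give strong responses on all tiles when oxidized, probably from disulfide-linked multimers, and reveal specific sites only when reduced. The evidence is slim, and for interferometry I am extrapolating, so include a check.

Use HEPES-buffered saline with 0.05% Tween 20 and fresh 1 mM DTT in every baseline, protein and dissociation well, beginning with the first plate. Screen at 10, 100 and 1,000 nM, with a DNA-free reference tip and an unrelated duplex. On that duplex, also compare reduced protein with protein left without DTT. If the suspicion holds, the untreated sample should give the larger signal. If every tile binds, repeat with pre-reduced stock before turning to less protein, more salt or competitor DNA.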